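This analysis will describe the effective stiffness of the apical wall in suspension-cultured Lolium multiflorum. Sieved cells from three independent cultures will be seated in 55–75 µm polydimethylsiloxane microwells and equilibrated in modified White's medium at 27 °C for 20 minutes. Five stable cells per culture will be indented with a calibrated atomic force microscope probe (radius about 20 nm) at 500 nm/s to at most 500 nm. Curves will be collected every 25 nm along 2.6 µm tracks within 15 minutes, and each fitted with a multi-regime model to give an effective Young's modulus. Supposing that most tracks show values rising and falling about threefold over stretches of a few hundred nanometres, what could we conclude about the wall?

We would conclude that the apical wall is mechanically heterogeneous, with effective stiffness varying about threefold over a few hundred nanometres. Random recording or fitting error could make a uniform wall look uneven, but it would scatter values from one curve to the next. At 25 nm spacing, each rise or fall spans roughly ten separately recorded and fitted curves, and independent errors would not produce such large, sustained runs in most tracks from fifteen cells and three cultures. We will therefore report the amplitude and length scale of the variation as features of the wall in living cells, although stiffness alone will not identify which polymers are responsible.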